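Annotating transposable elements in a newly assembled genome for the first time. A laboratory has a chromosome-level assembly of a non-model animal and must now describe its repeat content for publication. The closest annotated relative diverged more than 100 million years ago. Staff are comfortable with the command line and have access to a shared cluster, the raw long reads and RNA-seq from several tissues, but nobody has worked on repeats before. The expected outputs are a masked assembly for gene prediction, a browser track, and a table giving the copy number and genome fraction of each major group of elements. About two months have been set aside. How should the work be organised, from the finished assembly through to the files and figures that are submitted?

Build a species-specific library, curate its most abundant families, and annotate the assembly with RepeatMasker. At this evolutionary distance, existing libraries will miss most elements.

In the first two weeks, check for contamination and retained haplotigs, then run RepeatModeler2 with -LTRStruct, allowing several days on 32 cores. The Dfam TE Tools container simplifies installation. Earl Grey is a good alternative if you want automated consensus extension and figures, while EDTA is strongest in plants. Run a preliminary RepeatMasker pass to rank families by coverage.

Spend weeks three to five curating the top 50 to 100 families, including abundant unknowns. Align 20 to 50 copies with 1 to 2 kb flanks, extend to the element boundaries, and classify by domains, terminal repeats and target site duplications. TEtrimmer and TE-Aid speed this up. Automatic labels can inherit database errors, which RepeatMasker passes to every copy, so check that each DNA transposon's translated consensus aligns with the catalytic domain of trusted transposases from its superfamily. Nonautonomous families can qualify through termini and target site duplications shared with a verified family. Remove redundancy at about 80% identity over 80% of the length. Exclude host genes using a TE-free protein database, supported by your RNA-seq, remembering that TEs are transcribed too.

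In week six, freeze the library and run RepeatMasker with -lib, -s, -xsmall, -a and -gff. Give the soft-masked assembly and RNA-seq to BRAKER3, and convert the annotation to bigBed for the browser. Add Tandem Repeats Finder for satellites, and check long-read depth for collapsed arrays. A BUSCO drop on a temporary hard-masked copy helps reveal host genes left in the library.

Use the last fortnight for reporting. Join fragments by RepeatMasker ID to estimate copy numbers, count each base once for genome fractions, and keep unclassified repeats as their own row. List hits with unconfirmed superfamily labels separately. Plot composition, density along chromosomes and a divergence landscape from calcDivergenceFromAlign.pl. Submit these with the masked FASTA, GFF, track, software versions and commands, and deposit the library in Dfam. Settle chromosome names before starting so that every file matches.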